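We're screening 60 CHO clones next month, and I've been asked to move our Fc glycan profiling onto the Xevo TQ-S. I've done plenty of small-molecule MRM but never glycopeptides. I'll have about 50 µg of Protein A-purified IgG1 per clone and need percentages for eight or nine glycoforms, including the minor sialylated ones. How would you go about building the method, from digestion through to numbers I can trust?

I'd run tryptic glycopeptide MRM on C18, one transition per glycoform.

- Denature 20 µg in 0.1% RapiGest and 50 mM ammonium bicarbonate, reduce, alkylate and digest with trypsin (1:25, 37 °C, four hours). Acidify briefly, spin and refrigerate.
- Try 2 to 25% acetonitrile in 0.1% formic acid over ten minutes.
- Monitor triply charged precursors (m/z 878.7 for G0F, 932.7 for G1F, 986.7 for G2F) to 138.1 or 204.1, whichever is stronger, confirming with 366.1, or 274.1 for sialylated forms.
- Optimise collision energies individually and give minor forms longer dwell times.
- Check for in-source sialic acid loss, seen as neutral signal exactly under sialylated peaks. Minimise its share by lowering desolvation temperature, desolvation gas flow and capillary voltage together, keeping adequate sensitivity. Screen cone voltage too, though it may have little effect.

Report percentages of summed area, with a pooled digest every ten injections, aiming for CVs below 15% on minor forms. Sialylated forms usually under-respond, so derive correction factors from released glycan HILIC on a few clones, and confirm finalists that way.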